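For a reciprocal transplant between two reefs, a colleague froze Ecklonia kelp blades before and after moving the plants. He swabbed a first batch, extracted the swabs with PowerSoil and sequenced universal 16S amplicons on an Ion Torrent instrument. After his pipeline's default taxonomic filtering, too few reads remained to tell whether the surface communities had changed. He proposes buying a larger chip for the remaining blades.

He should first check whether the discarded reads are chloroplast sequences. On any sequencer, swab damage releases host DNA, and bead-beating kits can increase its carryover. I recommend shaking thawed pieces in sterile PBS with 1% detergent–enzyme biofilm remover (two hours, 25 °C, 180 rpm), clearing debris (300 × g, 15 minutes), and pelleting bacteria from the supernatant (10,000 × g, 10 minutes, 4 °C). He should try QIAamp Fast DNA Stool, because purity outweighs yield for kelp. Results vary by species, so a triplicate pilot should precede processing every sample this way.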